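Twenty minutes in ordinary buffered saline can kill yeast mutants that cannot make the sugar trehalose, probably by osmotic shock. A microbiologist who dilutes them in it before counting colonies will underestimate how many were alive, and may blame the wrong treatment for the deaths.

Cells taken from blood vessels have another sensitivity. Given a gene on a loop of DNA, they often make little of its protein, probably because the DNA sets off their immune alarms. In each instance, a supposedly neutral laboratory step is something the cell has to cope with.

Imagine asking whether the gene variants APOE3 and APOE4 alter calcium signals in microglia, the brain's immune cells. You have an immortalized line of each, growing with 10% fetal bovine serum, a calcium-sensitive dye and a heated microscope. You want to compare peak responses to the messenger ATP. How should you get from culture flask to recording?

The journey usually includes swapping a rich liquid for a simple one, and cells can adjust before anyone starts watching. Clear imaging saline would be the counterpart of the yeast's diluent or the foreign DNA. If one variant reacts more, a real difference could vanish or a false one appear.

Astrocytes, the microglia's neighbours, give reason for suspicion. In an immortalized pair, just 2-5 minutes without serum lifts APOE3 peaks to APOE4 levels, wiping out a roughly 2.5-fold difference. Loss of fat-carrying lipoproteins is probably responsible. Whether microglia do the same needs testing.

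Keep 10% serum in the washes, a 20-30 minute rest after dye loading, the recording bath and the ATP. As a separate treatment, give both lines five minutes without serum, then return some samples to it for five more. If the bath matters in the same way, the gap should close and reopen.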